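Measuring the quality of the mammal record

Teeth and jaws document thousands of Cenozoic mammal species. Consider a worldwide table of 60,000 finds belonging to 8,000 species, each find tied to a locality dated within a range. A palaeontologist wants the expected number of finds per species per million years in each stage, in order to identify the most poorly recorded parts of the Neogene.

At this scale, PyRate's default Metropolis-Hastings sampler is usually impractical. Use its Gibbs sampler, and leave out -mG, the option for Gamma-distributed preservation differences among lineages.

Although ordinarily sensible, that option can leave Gibbs chains resting at very different preservation rates, each with a level trace and a high effective sample size (ESS). A single run therefore cannot be trusted. The frequency, size and direction of this error are unknown, which rules out correcting it later. With the option removed, the two samplers give nearly identical estimates.

1. Retain finds older and younger than the Neogene, and generate ten age-randomised replicates with one shared age per collection.
2. Select a model using -PPmodeltest, putting any shifts at stage boundaries, and specify -pP 1.5 0.
3. Run 10 million iterations, discard 10%, and continue until every ESS passes 200.
4. Compare replicates stage by stage before combining them. If they diverge, repeat chains on identical ages, where dating cannot explain disagreement.
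5. Confirm on a small clade that both samplers agree.

The resulting rates assume equal preservation among lineages. Where that assumption matters, explore -mG under Metropolis-Hastings in smaller groups.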